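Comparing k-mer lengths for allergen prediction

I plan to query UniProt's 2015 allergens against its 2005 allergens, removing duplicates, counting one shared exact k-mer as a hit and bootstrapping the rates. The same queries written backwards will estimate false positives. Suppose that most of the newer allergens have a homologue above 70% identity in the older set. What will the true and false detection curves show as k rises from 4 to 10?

Both curves will start near 100% at k = 4. False detection will then collapse, mainly between k = 5 and 7, while true detection declines gently and still includes most of the newer allergens at k = 10.

Chance matches become roughly 15 to 20 times rarer with each added residue. Taking a rough 100,000 distinct reference k-mers and a 250-residue query, nearly every reversed sequence will find a 4-mer match and most will find a 5-mer. Perhaps a third to a half will match at k = 6, a few percent at 7, and around 1% or fewer beyond that. Repeats and low-complexity stretches can survive reversal and leave a small floor.

Real homologues keep matching because only one intact stretch is needed. Even at 70% identity, a 10-residue window is identical about 3% of the time, giving roughly seven such windows per protein, and higher identity gives many more. The losses will mainly be short sequences and allergens without a close older relative. Separation should therefore be best at about k = 7 to 8.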